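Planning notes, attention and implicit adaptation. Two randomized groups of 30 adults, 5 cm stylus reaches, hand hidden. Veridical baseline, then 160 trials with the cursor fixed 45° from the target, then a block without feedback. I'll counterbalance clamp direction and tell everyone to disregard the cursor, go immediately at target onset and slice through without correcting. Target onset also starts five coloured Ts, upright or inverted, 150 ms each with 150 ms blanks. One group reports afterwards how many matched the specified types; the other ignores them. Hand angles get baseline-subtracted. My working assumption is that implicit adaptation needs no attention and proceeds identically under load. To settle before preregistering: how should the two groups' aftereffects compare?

The obvious prediction is equal aftereffects. The clamp supplies the same 45° error regardless of hand direction, both groups see the same letters, and instructions to ignore the cursor leave little reason to re-aim. If adaptation needs no attention, counting Ts should not change what is learned.

That equality would mean little if the counting group waited for the letters to finish before reaching, because attention would then never be divided. The timing makes this unlikely. Five letters with their blanks occupy about 1.5 seconds. A prompt reach starts roughly 300 to 500 ms after target onset, and a 5 cm slice takes roughly another 150 to 300 ms. Movement and cursor feedback therefore fall well inside the stream, even if the load slows responses by a couple of hundred milliseconds. Waiting it out would mean roughly tripling reaction time, against explicit instructions, and would be obvious in the stylus records. Since any letter could be a match, the count also has to be maintained throughout the reach.

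The straightforward prediction holds. Both groups should drift away from the clamped cursor and show aftereffects of about the same size, roughly 15 to 20°, once clockwise and counterclockwise conditions are put on a common sign. I will preregister a group difference near zero in baseline-subtracted hand angle during the no-feedback block, assessed against a stated equivalence margin.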